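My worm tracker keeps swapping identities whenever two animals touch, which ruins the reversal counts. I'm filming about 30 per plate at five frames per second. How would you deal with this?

I'd stop trying to carry identities through collisions. End both tracks when two worms touch, start new ones after they separate, and report total reversals divided by total valid tracking time for each plate. With the plate as your replicate, you don't need to know who was who.

Flag a collision when two tracks converge on one blob or its area exceeds about 1.5 times the single-worm median. Discard two seconds before contact and about five afterward, since touching provokes real reversals too. Turn off gap closing, limit movement between frames to about 0.15 mm for adults, and reassign head and tail on each new track. Keep fragments longer than 10 to 15 seconds, as demanding long tracks favors worms that sit alone.

Then drop to 10 to 15 animals per plate and film more plates, since halving the density roughly halves each worm's collisions. If you film on food, use a thin, evenly spread lawn to discourage clumping. Five frames per second is fine for all but the briefest reversals.

Try this on your existing videos first, and check it against about 20 tracks scored by hand. Compare the fraction of time discarded between groups too, because a strain that clumps will lose more data.

If you need individual histories, film one worm per well in an agar-filled multiwell plate. If your software won't split tracks, Tierpsy Tracker is a good free alternative.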